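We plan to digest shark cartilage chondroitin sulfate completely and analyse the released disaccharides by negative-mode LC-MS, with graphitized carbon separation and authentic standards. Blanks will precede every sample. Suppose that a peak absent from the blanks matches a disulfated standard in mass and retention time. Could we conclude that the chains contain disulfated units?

Best answer: Carryover from the standard is the usual concern, and your clean blanks would dispose of it.

Choosing a polarity to suit a fragile group can be a needless sacrifice when it weakens another readout. With chondroitin sulfate glycopeptides, negative mode sequences the peptide poorly, while gentle positive spray appears to preserve most sulfates until HCD, probably because it is less energetic. One positive run serves there.

Your analytes, however, are free disaccharides. They have no peptide to sequence, and these acidic sugars readily form anions, making negative mode a standard choice. Yes, the match would support disulfated units. Keep the method, identify the peak by precursor mass and retention time, and quantify it against the matching standard.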